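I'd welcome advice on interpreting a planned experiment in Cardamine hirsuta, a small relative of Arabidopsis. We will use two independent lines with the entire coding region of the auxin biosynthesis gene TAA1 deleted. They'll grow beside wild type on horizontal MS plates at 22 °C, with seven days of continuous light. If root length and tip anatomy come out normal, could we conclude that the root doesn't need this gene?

Most reviewers would ask about residual protein, but deleting the whole coding region settles that. My concern is that you would be drawing a broad negative from one sheltered environment. A component can seem dispensable simply because the circumstances in which it matters never arise. Cultured pigment cells, for instance, can ignore an extract that amplifies a hormone signal until they are given a trace of the hormone that neighbouring skin cells normally supply.

Your flat, constantly lit plates could be similarly incomplete, leading you to credit related genes with full compensation. You could claim only that the roots look normal under those conditions.

In Arabidopsis, the corresponding mutant, wei8, also has nearly normal root length when grown your way. On vertical plates given three days of darkness and then four of continuous light, its roots lose their downward course and their meristems degenerate. Nobody knows why, and the evidence is limited, so for Cardamine this is a suspicion to test.

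Run that schedule with your deletions and their wild type, adding Arabidopsis wei8 and its wild type to check the setup. Score root direction and propidium iodide-stained tips. If the Arabidopsis pair separates but yours doesn't, compare other combinations of orientation and lighting before calling the gene dispensable.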